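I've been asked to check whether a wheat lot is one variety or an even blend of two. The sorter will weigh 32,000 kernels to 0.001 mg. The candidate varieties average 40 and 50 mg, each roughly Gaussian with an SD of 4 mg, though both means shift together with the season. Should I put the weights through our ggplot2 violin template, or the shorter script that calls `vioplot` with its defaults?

Weighing resolution is the obvious worry, but a thousandth of a milligram is nothing against a 10 mg difference.

I'm more struck that my verdict would be a count of humps, and that software stands between the measurements and the humps. Any density drawing spreads each observation sideways. Spread them far enough and two neighbouring crests join, so two programs can give different counts from identical numbers.

A blend would put my crests 2.5 SD apart, not far beyond the 2 SD at which equal Gaussian groups first form separate peaks. I couldn't work out from a textbook bandwidth which program copes, since implementations differ. It happens that default `vioplot` shows one bulge at this spacing, even with about this many points, probably through oversmoothing, while the ggplot2 violin shows two. With the shorter script I could pass a blended lot as pure.

So I'll use the ggplot2 template, and I won't accept a lone `vioplot` bulge as grounds for writing "unimodal". I'll also run `diptest::dip.test` on the unrounded weights and take a small p-value seriously however smooth the picture is. To learn my limits, I'll simulate 32,000 kernels as one group and as two groups 2 to 3 SD apart, about 100 times per setting. If the real lot shows nothing, I'll report "no evidence of multimodality", naming the test, the plotting function and the smallest separation I could have caught.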